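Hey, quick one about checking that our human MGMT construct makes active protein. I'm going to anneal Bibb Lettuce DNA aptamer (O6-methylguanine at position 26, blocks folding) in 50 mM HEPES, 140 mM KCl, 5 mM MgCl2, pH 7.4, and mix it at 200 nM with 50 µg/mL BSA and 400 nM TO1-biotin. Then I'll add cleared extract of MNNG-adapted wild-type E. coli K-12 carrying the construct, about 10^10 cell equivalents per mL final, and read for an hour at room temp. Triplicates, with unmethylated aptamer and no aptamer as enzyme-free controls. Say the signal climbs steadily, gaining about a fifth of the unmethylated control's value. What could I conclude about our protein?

You couldn't conclude that your protein is active, because the host extract could produce that whole rise.

Could something else be demethylating the probe? In this strain, yes. Wild-type E. coli has two O6-methylguanine methyltransferases, Ada and Ogt, and MNNG adaptation raises Ada to a few thousand molecules per cell. At 10^10 cells per mL, roughly 3,000 copies each gives about 50 nM. Each repairs one O6-methylguanine, and a fifth of your 200 nM probe is about 40 nM, so the amounts match even if your MGMT is dead. Ada prefers duplex DNA and may work slowly on the aptamer, but that would fit a steady climb. Neither enzyme-free control tests for this.

I'd express the construct in an unadapted ada ogt double mutant and compare it with empty-vector extract at equal total protein. Also preincubate an aliquot with O6-benzylguanine, which inactivates human MGMT while largely sparing Ada. A rise that requires the construct and disappears with the inhibitor would show that your protein works.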